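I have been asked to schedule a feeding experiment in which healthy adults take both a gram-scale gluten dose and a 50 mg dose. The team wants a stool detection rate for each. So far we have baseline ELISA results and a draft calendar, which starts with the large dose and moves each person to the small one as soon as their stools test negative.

I must put the small dose first, about four days ahead of the large one. Gram doses can produce fresh-looking positives a week or more later, even after several negative days. Under the draft calendar, neither timing nor concentration would tell me which dose I was seeing, and positives fitting both would be indeterminate.

Ordinary diets also supply grams, so I will require a gluten-free lead-in exceeding a week, plus negative stools. Two weeks seems cautious, though it is untested. I can check it by continuing to sample some volunteers without dosing them.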